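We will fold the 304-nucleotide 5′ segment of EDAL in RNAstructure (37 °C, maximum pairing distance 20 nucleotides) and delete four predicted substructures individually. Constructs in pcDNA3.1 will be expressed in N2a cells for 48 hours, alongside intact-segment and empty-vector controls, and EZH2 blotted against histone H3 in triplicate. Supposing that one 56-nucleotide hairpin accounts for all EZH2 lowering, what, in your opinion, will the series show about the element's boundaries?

I'll follow the hairpin from sequence to blot. It enters RNAstructure intact, but a 56-nucleotide hairpin closes with pairs between bases about 55 positions apart, and the program may only pair bases within 20. The outer stem therefore cannot appear. At best the apical stem-loop survives, while the arms are left unpaired or assigned to spurious local folds. That is a large loss, since well over half the element falls outside any single permitted stem-loop.

Next, those predictions become deletion endpoints. Each removes either a small stem-loop or a cluster of them, whose edges would match the real hairpin only by luck. In the cell, the RNA folds without any distance limit. A deletion that removes the apex or one arm will probably disable the whole element, leaving the remainder behind in the transcript, while a deletion elsewhere should leave it working.

Finally, the blot tells me only whether EZH2 is still lowered. A partly deleted hairpin and a completely deleted one both read like empty vector, and the controls would look fine either way.

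I therefore expect the series to locate a required region roughly, but not to reveal the true boundaries. Most likely, one or more overlapping deletions will abolish EZH2 lowering, suggesting a shorter element or several separate ones. Before cloning, I would refold without the distance limit and redesign the deletions. I would then test the candidate hairpin alone, trim it from both ends, and try stem-breaking and compensatory mutations, checking that the transcripts accumulate comparably.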